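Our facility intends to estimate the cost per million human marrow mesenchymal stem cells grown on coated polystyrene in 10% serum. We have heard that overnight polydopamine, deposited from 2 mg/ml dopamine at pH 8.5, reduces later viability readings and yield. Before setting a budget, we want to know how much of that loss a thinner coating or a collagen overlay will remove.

**Expected recovery.** A light coating should leave the signal close to that of uncoated plastic, removing most of the shortfall, although it may give up the firmer attachment. Collagen grafted onto a heavy layer can raise the signal, but we will assume no fixed amount of recovery. Serum will not be counted as a replacement for it.

**Rationale.** Heavy polydopamine alone improves attachment and slows division. Signal is above control for roughly 12 hours and below it at 24–72 hours, so costing from an early reading would favor the wrong surface. Because findings vary among laboratories, we will measure the loss here.

**Procedure.**

1. Four groups will be seeded together at 2,500 cells per well in 96-well plates: uncoated, heavy, light (0.1 mg/ml for 30 minutes), and heavy with collagen.
2. CCK-8 will be read at 6, 24 and 72 hours, corrected with matching cell-free blanks, and expressed relative to uncoated wells at each time.
3. DNA content will supply cell number. Corrected signal divided by number will give activity per cell.
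4. Lower final signal and number will be followed up with EdU and dead-cell staining. Lower signal alone will be investigated as interference or a metabolic change. If neither is lower, we will budget for no deficit.
5. Artifacts will be checked with an ATP assay and by incubating the reagent and its colored product on cell-free coatings.
6. Attachment will be scored as the fraction retained after inverted centrifugation at 900 g for 10 minutes.
7. Where there is a clear deficit, the fraction recovered will be (modified − heavy) ÷ (uncoated − heavy), using 72-hour cell numbers.
8. Cost per million will be culture cost, including coating, divided by the projected harvest in millions, based on those same counts.

**Decision.** We will budget for the light coating at its measured yield, reserving the collagen overlay for work that needs a heavy layer.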